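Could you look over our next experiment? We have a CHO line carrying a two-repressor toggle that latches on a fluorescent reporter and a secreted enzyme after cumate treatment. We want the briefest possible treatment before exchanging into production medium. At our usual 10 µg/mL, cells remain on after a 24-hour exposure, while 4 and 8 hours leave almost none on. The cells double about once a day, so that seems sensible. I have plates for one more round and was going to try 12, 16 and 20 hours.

I would spend those plates on concentration and time together. Your proposed series would locate the boundary at 10 µg/mL, which could be severalfold longer than the line's real minimum. A dose that sustains expression need not flip a switch quickly, and agreement with the doubling time does not establish that repressor dilution sets the pace.

First, fix the percentage of on cells that production requires.

Next, lay out cumate at 10, 25, 50 and 100 µg/mL against exposures of 15, 30 and 60 minutes and 4, 8 and 24 hours. If wells run short, sacrifice an intermediate time and keep the high doses, because a small increase can miss the effect entirely. Include untreated and matched solvent wells, and check growth at every dose.

End each exposure with two washes, then culture without cumate for several doublings. Carry along cells whose construct lacks the feedback repressor. They should return to off. If they do not, you cannot yet distinguish latching from residual cumate or long-lived reporter.

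Measure single cells by cytometry, with the cutoff drawn from the untreated wells. A cutoff based on continuously induced cells could exclude dimmer cells that really have switched.

For each dose, identify the earliest exposure meeting your target. If 100 µg/mL is still improving matters and growth is normal, go higher when you can. Once the response flattens or toxicity begins, fill in times around the boundary. Then follow the best condition through a full run in production medium to confirm that the state holds.

Bacterial toggles can go from needing hours to about half an hour with five times the inducer. Support for that figure is narrow, and CHO cells may gain less, so let your grid decide. In the process record, give the exposure alongside its cumate concentration, percentage on and days since washout.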